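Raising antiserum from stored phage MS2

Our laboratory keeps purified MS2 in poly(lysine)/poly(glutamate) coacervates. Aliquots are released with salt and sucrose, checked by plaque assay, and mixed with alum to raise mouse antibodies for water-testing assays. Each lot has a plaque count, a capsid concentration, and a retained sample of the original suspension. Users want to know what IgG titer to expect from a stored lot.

1. Plan for less IgG than the original suspension would give, even with full plaque recovery and no heating. Do not count leftover poly(lysine) as a bonus adjuvant, because residual polypeptides may hide epitopes or compete for alum. This is a cautious extension from limited parvovirus evidence.

2. Examine the injection-strength preparation microscopically. Droplets can survive release, so assay antigen in both phases if you see any.

3. Compare antibody binding to released and original phage in solution at equal capsid concentration. Weaker binding suggests masking, which plaque counts can miss.

4. Spin down the alum and calculate adsorption as 1 − (supernatant antigen / total antigen). Include an alum-free tube, since droplets also pellet. Poorer adsorption with polypeptides suggests competition.

5. Before committing a lot, immunize pilot groups with released phage, original phage, and original phage in release solution, matching antigen and alum. Compare geometric mean IgG titers, because only the antibody response settles the question.

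6. If titers fall short, try removing the polypeptides before adding alum. This remedy is untested, so confirm it by immunization.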